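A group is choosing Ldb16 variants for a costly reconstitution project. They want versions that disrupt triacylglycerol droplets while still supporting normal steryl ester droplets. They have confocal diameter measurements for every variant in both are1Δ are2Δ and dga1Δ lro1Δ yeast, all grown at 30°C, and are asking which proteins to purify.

Selectivity is inferred from a defect in one background and its absence in the other. Visible defects require both faulty packaging and enough lipid to package. At 30°C, dga1Δ lro1Δ cells supply little, so even a nonfunctional variant can appear nearly normal, and therefore selective. It follows that steryl ester supply must rise before you choose. Regrow those strains at 37°C for 24 hours, verifying healthy stationary cultures, extra droplets in the parent and a pronounced ldb16Δ defect. Shortlist variants whose size distributions remain parental, remembering that heat also alters membrane lipids.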